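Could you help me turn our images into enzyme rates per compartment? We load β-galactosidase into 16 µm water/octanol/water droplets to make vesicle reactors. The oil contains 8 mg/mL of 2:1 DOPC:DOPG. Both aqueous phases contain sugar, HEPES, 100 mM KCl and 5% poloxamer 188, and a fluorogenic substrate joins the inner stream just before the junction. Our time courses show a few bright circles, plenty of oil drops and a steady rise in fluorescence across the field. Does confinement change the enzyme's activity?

A rate fitted now could describe spilled enzyme and be mistaken for activity inside vesicles. Your solutions lack glycerol, so 5% poloxamer may be bursting the compartments as they shed octanol. That outcome varies between labs, from almost complete loss to dependable survival, and nobody has established why.

Begin with a small run containing calcein and a membrane stain. Count intact, filled vesicles. If there are plenty, leave the surfactant alone. If you mostly find free oil and escaped dye, proceed as follows.

1. Make the essential change by reducing poloxamer to 0.1% w/v (1 mg/mL) externally and 0.02% internally. Establish this without salt first, using 0.5 M sucrose within and 0.5 M glucose around the droplets.
2. Switch to 25 mg/mL of 2:1 DOPG:DOPC, because extra lipid and negative charge both encourage oil release.
3. Confine your droplets in a channel about 13 µm high, for a diameter-to-height ratio near 1.2.
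4. Set total flow divided by cross-section to about 1 mm/s. At 500 µm wide, that means roughly 23 µL/h. Widen the channel for more output.
5. Provide about 30 seconds of travel. Divide the distance to full conversion by mean speed to estimate separation time, expecting up to about 10 seconds.
6. For stubborn oil pockets, try additional lipid or charge, followed by one minute at 2,000 × g. Spinning can roughly double the variation in diameter.
7. Restore your buffer. If the salt stalls separation, try a POPC-based mixture with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and centrifuge. Swapping all of it gives misshapen, fragile vesicles.
8. Verify single bilayers through calcein release by α-hemolysin, alongside an untreated control.

This guidance derives from one setup and few lipids, so repeat the retention count in your final buffer. Then fit rates only within intact, cap-free vesicles and compare them with bulk enzyme.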